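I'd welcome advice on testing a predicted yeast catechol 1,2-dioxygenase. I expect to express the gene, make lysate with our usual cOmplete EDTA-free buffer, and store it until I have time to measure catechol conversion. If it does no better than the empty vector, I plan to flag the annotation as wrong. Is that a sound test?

Your preparation could make a correct annotation look wrong. His-tagged Acdo1p, made in its native Blastobotrys raffinosifermentans, can lose almost all its activity to that cocktail. It loses everything on freezing in liquid nitrogen, and about half during a day in refrigerated lysate. Treat your related enzyme as vulnerable until you have checked. Harvest when you have time to measure, lyse cold near pH 7.5 without cocktail or EDTA, and follow 260 nm immediately beside empty-vector and known-active controls. Leave the annotation alone until you have that fresh result.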